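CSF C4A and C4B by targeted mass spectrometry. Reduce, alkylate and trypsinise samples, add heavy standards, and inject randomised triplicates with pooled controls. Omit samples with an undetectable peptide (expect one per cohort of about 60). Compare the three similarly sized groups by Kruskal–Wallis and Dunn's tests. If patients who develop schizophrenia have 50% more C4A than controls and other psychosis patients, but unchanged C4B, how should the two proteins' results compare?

Omitting undetectable samples removes the lowest values, possibly from people who lack one C4 isotype genetically. Distorting a 50% difference would require several losses concentrated in one group. One loss among about 60 samples shifts the affected group's median by only half a rank position, so it is very unlikely to create or hide the effect. Retaining that sample at the lowest rank provides an easy check.

The heavy standards differ from the native proteins because they are added after digestion. They correct for ionisation and injection, but not for incomplete cleavage or alkylation. Recovery may therefore differ between the C4A and C4B peptides, biasing their absolute amounts and their ratio. Each peptide, however, is compared with itself across groups, so a consistent recovery factor does cancel. Misleading results would require recovery to vary with diagnosis by tens of percent, which is unlikely with common processing.

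C4A should therefore read about 1.5 times as high in patients who develop schizophrenia, while C4B should be similar across groups. The likeliest outcome is a significant Kruskal–Wallis test for C4A alone, with Dunn's tests separating the schizophrenia group from the other two. With about 20 people per group and wide copy-number variation, an individual pairwise comparison could still miss significance.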